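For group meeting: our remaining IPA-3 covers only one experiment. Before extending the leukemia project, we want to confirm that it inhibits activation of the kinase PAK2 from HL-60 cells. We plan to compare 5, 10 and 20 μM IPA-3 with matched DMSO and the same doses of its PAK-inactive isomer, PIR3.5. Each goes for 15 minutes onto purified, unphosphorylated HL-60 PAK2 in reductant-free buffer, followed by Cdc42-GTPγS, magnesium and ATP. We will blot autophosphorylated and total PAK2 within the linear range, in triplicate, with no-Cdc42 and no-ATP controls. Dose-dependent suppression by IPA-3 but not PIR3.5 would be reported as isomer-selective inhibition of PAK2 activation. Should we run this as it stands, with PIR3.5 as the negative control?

The blot registers phosphate accumulated on PAK2 relative to total PAK2. A weaker band could therefore reflect blocked activation, lost protein, impaired detection or nonspecific damage, while real inhibition could be missed if the compound were destroyed or arrived too late.

Consider a missed effect first. IPA-3 is a disulfide that acts covalently on the regulatory region of group I PAKs, which include PAK2. Reductants inactivate it, and it does little to kinase that is already active. Here the buffer is reductant-free, the enzyme is unphosphorylated, and the compound precedes Cdc42 by 15 minutes, so both requirements are met. Blotting within the linear range prevents signal saturation from hiding a decrease.

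Next come false signals. The no-ATP control reveals pre-existing phosphate or antibody binding to unphosphorylated protein, and the no-Cdc42 control shows how much signal depends on the activator. Protein loss would appear in the total PAK2 blot, and solvent effects are matched by DMSO. A contaminating kinase acting independently of Cdc42 would also show in the no-Cdc42 lane.

The remaining question is whether PIR3.5 is a fair comparator. In living HL-60 cells, either disulfide could disturb redox balance or other proteins and alter PAK2 indirectly, so a PAK-inactive compound need not be inert. With purified enzyme, however, those cellular routes are absent. Indiscriminate thiol modification or aggregation remains possible, but that is what an isomer with the same disulfide and composition tests at matched doses. If both compounds suppressed the signal, the stated criterion would correctly withhold the claim.

Finally, selective suppression would not identify the binding site, formally exclude an action on Cdc42, or establish efficacy in cells. The proposed conclusion claims none of these, only isomer-selective inhibition of PAK2 activation, which is what the comparison measures.

None of these risks justifies altering the one available experiment. It should be run as it stands, with PIR3.5 as the negative control.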